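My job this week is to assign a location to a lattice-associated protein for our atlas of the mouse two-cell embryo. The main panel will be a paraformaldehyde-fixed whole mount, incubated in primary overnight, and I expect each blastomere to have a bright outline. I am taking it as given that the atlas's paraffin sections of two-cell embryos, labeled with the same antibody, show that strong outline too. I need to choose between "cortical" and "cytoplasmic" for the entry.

Ordinarily I would read the location straight off the whole mount, and the weakness of doing so is that a night in primary gives certain lattice proteins a spurious outline in these embryos. That outcome varies from lab to lab. If the whole mount were my only evidence, I would check by dividing one fixed batch, giving half an immediate hour in primary at room temperature and half the overnight incubation.

However, I also have the sections to go on. They use the same antibody at the same stage, and the blade opens each blastomere, so the antibody meets the interior directly. There is no long soak of an intact embryo in antibody either. An outline created by my staining schedule should give way to signal across the cytoplasm in a section, whereas this one stays strong.

Paraffin processing is different enough that I won't compare intensities between the panels. For location, though, sections are exactly the confirmation I would have asked for. I will run the whole mount as planned and enter "cortical."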